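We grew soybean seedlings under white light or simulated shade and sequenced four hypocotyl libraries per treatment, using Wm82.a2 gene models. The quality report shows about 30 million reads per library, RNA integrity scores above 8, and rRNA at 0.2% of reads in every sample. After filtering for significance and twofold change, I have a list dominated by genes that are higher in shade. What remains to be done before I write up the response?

You can proceed with a standard write-up. With this annotation, the thing to consider is that dozens of its gene models are really ribosomal DNA. When one treatment carries more residual rRNA, they rise together and can pad one side of a filtered list. That requires a difference between groups, and your libraries all have the same low fraction. The expected shift is the between-group ratio of f/(1−f), where f is the rRNA fraction. With f at 0.002 on both sides, the ratio is one, so carryover does not explain your twofold increases.

Start with a sample ordination to show how well the replicates agree, followed by an MA plot to show effect sizes across expression levels. Give the higher and lower totals with the thresholds you used. Then look for overrepresented functions in each set, comparing against the genes expressed in these hypocotyls. Auxin response and cell wall loosening are sensible processes to examine in shaded seedlings. Report the predominance of increases as a feature of the response at the time you sampled.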